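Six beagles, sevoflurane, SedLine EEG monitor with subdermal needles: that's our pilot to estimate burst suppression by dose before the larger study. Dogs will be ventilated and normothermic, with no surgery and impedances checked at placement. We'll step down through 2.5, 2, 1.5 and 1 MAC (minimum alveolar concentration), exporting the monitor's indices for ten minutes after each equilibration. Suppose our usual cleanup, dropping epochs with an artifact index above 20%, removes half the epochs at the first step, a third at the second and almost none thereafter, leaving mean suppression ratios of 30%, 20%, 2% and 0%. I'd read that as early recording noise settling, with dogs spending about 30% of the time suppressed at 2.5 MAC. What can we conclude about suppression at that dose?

The 30% describes only the retained half of the recording. Taking those values as accurate, the overall suppression at 2.5 MAC is 0.5 × 30% plus 0.5 times the unknown suppression in the discarded half. It can therefore lie anywhere from 15% to 65%. The same calculation at 2 MAC gives about 13% to 47%.

The estimate of 30% holds only if discarded and retained epochs were similarly suppressed. Settling noise might satisfy that condition, but dose falls as time passes, so the rejection pattern fits anaesthetic depth equally well.

Movement and muscle activity should increase as anaesthesia lightens, which is opposite to this pattern, and there is no surgery to cause interference. Electrode settling remains possible, but it would have to persist through two equilibrations and a ten-minute recording, probably half an hour or more, despite the initial impedance checks.

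Suppression itself offers another explanation. The EEG falls from tens of microvolts to a few, so unchanged cardiac or ventilator pickup becomes dominant, and an algorithm designed for humans may flag the nearly flat trace as artifact. Consistent with this, rejection disappears just when suppression does. The cleanup could therefore be removing the most suppressed epochs, although the exported indices cannot prove it.

These results would show substantial suppression at 2.5 MAC, nominally 15% to 65% of the time, with 30% more likely too low than too high. Before a figure is used for the larger study, the raw EEG should be captured and suppression scored directly across all epochs, including the flagged ones, by a reader blinded to dose.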